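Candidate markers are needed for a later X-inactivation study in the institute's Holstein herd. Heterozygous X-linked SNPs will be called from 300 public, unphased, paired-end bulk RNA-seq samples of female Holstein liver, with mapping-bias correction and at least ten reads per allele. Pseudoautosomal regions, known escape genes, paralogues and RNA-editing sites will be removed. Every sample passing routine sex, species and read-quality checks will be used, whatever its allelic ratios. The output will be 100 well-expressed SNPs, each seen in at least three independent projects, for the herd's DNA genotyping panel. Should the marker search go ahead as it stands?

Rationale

Calling heterozygotes from RNA requires both alleles to be expressed, which at first sits awkwardly with genes subject to X inactivation. In bovine somatic tissue, however, either X can be silenced, and a bulk liver sample contains many cell lineages. Most heterozygous females should therefore show both alleles at well-expressed sites, even though each cell uses only one.

Strongly skewed animals may appear homozygous and fail the ten-read threshold. That would bias an estimate of how common skewing is, but no such estimate is being made. A SNP missed in one animal can be found in others among the 300, and herd genotypes will come from DNA, so skewed heterozygotes will still be recognised in the later study. Retaining samples regardless of allelic ratio is reasonable for the same purpose. Lack of phase is also harmless, because discovering a variable site does not require knowing which parent supplied each allele.

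A further question is whether demanding two expressed alleles enriches for misleading sites. The main sources are pseudoautosomal genes, escape genes, paralogous mapping and RNA editing, all of which are already excluded. The cattle escape catalogue is incomplete, so a few unrecognised escapees may remain. Yet ordinary inactivated genes also appear biallelic in mosaic tissue, giving escapees little advantage in selection, and a panel of 100 candidates can tolerate some losses.

Transfer to the institute's animals depends on allele frequency. The discovery samples are from the same breed, Holstein populations share widely used sires, and recurrence in three independent projects favours common variants while discouraging project-specific artefacts. Some markers will be uninformative in any given cow, which is expected and is exactly what the genotyping panel will establish.

The search should go ahead as it stands. Confidence is high that it will yield a useful candidate set, since the limitations of RNA-based calling here mainly cost some sensitivity in individual samples, and the size of the collection amply compensates.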